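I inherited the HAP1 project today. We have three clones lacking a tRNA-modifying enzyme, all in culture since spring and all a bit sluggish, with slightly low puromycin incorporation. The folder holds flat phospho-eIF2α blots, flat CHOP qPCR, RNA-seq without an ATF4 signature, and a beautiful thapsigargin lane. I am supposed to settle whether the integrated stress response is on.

Weak, long-standing activation can leave every one of these markers looking normal. That thapsigargin lane only tells me we can see a big response. I need to measure ATF4 translation, so I'll put a red fluorescent protein behind ATF4's upstream open reading frames, with GFP on a separate copy of the same promoter. Using flow cytometry on four days, I'll divide each sample's median red/GFP by that day's parental vehicle value. I'll believe activation if this consistently exceeds 1 across clones, and both ISRIB and restoring the enzyme pull it back.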